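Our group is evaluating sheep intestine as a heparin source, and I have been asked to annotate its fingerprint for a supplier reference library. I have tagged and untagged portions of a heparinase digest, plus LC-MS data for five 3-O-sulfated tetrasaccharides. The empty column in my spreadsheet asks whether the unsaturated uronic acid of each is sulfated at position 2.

Most people would reach for Δ4,5-glycuronidase and enter "sulfated" for whatever remains. That could fill my library with false entries, because tetrasaccharides of this class frequently resist without any terminal 2-O-sulfate. Only cleavage is informative. The evidence is limited, and I cannot assume a failure rate for sheep material, though I can check by testing separate aliquots with each enzyme.

My entries will rest on Δ4,5 2-O-sulfatase. I will give 100 µL of tagged digest, diluted three- to fivefold in 5 mM sodium phosphate at pH 7.0, 20 milliunits for 24 hours at room temperature. Against an untreated control, I am looking for a depleted parent and a growing product that is 79.96 Da lighter and elutes elsewhere, possibly on an existing peak. No change suggests a free 2-OH.

The untagged portion supplies my cross-check. Its maxima near 232 nm should sit about 2 nm lower wherever the terminal sulfate is present, judged against both kinds of reference under the same conditions. Any disagreement goes into the spreadsheet as tentative.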